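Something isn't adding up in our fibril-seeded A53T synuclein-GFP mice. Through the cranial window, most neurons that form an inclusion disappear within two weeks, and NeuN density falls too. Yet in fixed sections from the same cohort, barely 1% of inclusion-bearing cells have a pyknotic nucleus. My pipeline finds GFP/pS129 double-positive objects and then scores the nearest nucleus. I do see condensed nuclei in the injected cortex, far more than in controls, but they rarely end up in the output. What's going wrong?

Most likely requiring pS129 is selecting against dying cells. In these mice, a small subset of inclusions lacks pS129, for unclear reasons, and often accompanies pyknotic nuclei. Call inclusions on GFP alone, as intense, compact or flame-shaped signal, with thresholds set on unseeded transgenic controls. Then score pyknosis and pS129 separately.

I'd consider three other causes.

1. The wrong nucleus may be scored. Small, bright or fragmented nuclei often fail size filters, leaving a healthy neighbour as the nearest. Relax those filters, avoid saturating DAPI and assign in 3D with a distance limit.
2. Survivors may dilute the count. After a couple of months, most inclusions can be in astrocytes, which far outlive affected neurons.
3. Pyknosis is brief. If it lasts three hours in a two-week inclusion lifetime, you'd expect only about 1%, even if every cell dies.

To separate these, hand-pick about 100 condensed nuclei using DAPI alone, blind to group, then reveal the other channels and your masks, scoring each marker in a surrounding 2 to 3 µm shell. GFP inclusions without pS129 implicate the pS129 requirement, while missed double-positive cells implicate nuclear assignment. Validate pS129-negative inclusions with anti-GFP, which excludes autofluorescence and may recover quenched signal, and with ubiquitin. Add GFAP, Iba1 and NeuN to identify host cells, engulfment and glial death, remembering that dying neurons lose NeuN too.

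Report the pyknotic fraction by pS129 status and cell type, plus pyknotic nuclei per volume regardless of labelling, and take death rates from the live imaging. If attribution remains unclear, perfuse straight after a session and relocate tracked cells using the vasculature.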